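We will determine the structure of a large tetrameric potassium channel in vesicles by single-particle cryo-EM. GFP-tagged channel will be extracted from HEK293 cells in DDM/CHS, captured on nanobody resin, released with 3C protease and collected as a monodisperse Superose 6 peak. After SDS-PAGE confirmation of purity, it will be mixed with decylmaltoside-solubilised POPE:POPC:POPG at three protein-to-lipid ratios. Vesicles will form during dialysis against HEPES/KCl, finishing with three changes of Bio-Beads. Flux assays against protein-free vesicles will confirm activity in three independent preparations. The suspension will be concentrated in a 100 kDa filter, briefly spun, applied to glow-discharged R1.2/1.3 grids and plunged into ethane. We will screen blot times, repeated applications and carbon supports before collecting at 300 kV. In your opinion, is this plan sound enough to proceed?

What matters to me is how much intact channel reaches the ice inside a membrane. Extraction could separate subunits or strip essential lipids, but DDM/CHS is mild, and a monodisperse Superose 6 peak argues against substantial dissociation or aggregation. The nanobody resin retains the cleaved GFP, and gel filtration should remove the much smaller protease.

Reconstitution is the next place to lose material. DDM dialyses poorly because of its low critical micelle concentration, so leftover detergent could leave vesicles leaky. However, most of the detergent is the more readily dialysed decylmaltoside, and three changes of Bio-Beads should capture the remainder. The beads also take up some lipid, but three protein-to-lipid ratios provide latitude. Channel-dependent flux would show that sealed vesicles contain working protein.

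Flux cannot show that every channel was incorporated, and a 100 kDa filter retains unincorporated protein alongside vesicles. I considered adding a flotation gradient, but channels stripped of detergent will mostly aggregate, and the brief spin should remove the larger clumps while leaving small vesicles suspended. Remaining strays can be distinguished in the images because they lack a surrounding bilayer. Flotation would cost material without a demonstrated need. Some vesicles may also stick to the filter, which chiefly affects yield.

On the grid, vesicles often cling to carbon or leave with the blotted liquid, so holes can be nearly empty. This is the likeliest practical obstacle, and repeated applications, carbon supports and blot screening address it directly. The bilayer signal can dominate alignment, but a large tetramer offers favourable mass and symmetry. Insertion in both directions is manageable during processing, and curved vesicles supply varied views.

I am reasonably confident that the plan is sound, and I would proceed as written. The remaining risks mainly concern particle numbers and attainable resolution, and poor occupancy should become apparent during screening before you commit to a full collection. None seems likely to produce a convincing but misleading structure.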